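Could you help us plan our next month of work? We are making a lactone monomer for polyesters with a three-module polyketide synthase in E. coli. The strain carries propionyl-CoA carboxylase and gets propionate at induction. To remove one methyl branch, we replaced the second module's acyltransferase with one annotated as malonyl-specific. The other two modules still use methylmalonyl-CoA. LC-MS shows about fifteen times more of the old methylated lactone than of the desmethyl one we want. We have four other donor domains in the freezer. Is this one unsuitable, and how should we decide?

The usual approach is to read that ratio as the domain's preference, but it also reflects what the cell supplies. Propionate boosts methylmalonyl-CoA, whereas malonyl-CoA is tightly regulated, spent on fatty acids and depleted in stationary phase. Even a malonyl-specific domain can therefore make mostly methylated lactone. Raise its substrate supply before you clone replacements.

1. Add Rhizobium trifolii matC, which encodes a malonate importer, and matB, which encodes a malonyl-CoA ligase. This is the essential change, since malonate alone does little. Integrating both at a neutral site under lacUV5 saves a plasmid.
2. Grow the new strain and its parent in rich defined medium to an OD600 of 0.6, then cool to 18 °C.
3. Add 0.1 mM IPTG and 20 mM propionate to every flask, because your other modules still need methylmalonyl-CoA. Give half the flasks of each strain 20 mM neutralized sodium malonate, and incubate for six days.
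4. Report both lactone titres and their molar ratio for each host and feed. Check that the desmethyl titre itself rises, and that the rise needs both matBC and malonate.
5. Titrate malonate at fixed propionate to choose a dose. Follow growth as well as titre, since high doses slow the cells.
6. If the ratio hardly moves, confirm that malonyl-CoA rose. Use LC-MS, or a parallel culture expressing RppA, whose product flaviolin absorbs at 340 and 520 nm. If it did rise, folding and ketosynthase gatekeeping become reasonable suspects.

Leave native malonyl-CoA synthesis intact. Shutting it down through bioH deletion and biotin-free medium would also disable your propionyl-CoA carboxylase.

The ratio can move more than a hundredfold, enough to reverse yours, although titres may stay low. Evidence across different domains is thin, so let your own supplemented flasks decide. Until then, record this domain as undetermined.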